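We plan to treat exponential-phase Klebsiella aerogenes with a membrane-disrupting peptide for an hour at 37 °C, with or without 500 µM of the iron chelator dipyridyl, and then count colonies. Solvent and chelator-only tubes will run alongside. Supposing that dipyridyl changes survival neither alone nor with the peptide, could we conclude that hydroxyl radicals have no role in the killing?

Your argument rests on an inhibitor doing its job in injured cells, while its only control uses healthy ones. Injury can change how a cell responds to a second agent, so the inhibitor may miss its target or add damage of its own.

Here, equal counts could mean that radicals don't matter, that they were never suppressed, or conceivably that protection and harm cancelled. You might discard a real mechanism.

In E. coli, dipyridyl that is harmless alone can increase the radical signal, DNA breaks and killing caused by a membrane-active compound. That evidence is narrow, and other labs find protection with other compounds, so for your peptide it is a suspicion to check.

Run solvent and peptide with 0, 250 and 500 µM dipyridyl in at least three independent cultures. In every condition, count colonies and measure the radical probe hydroxyphenyl fluorescein by flow cytometry, including no-dye controls. If the signal returns to baseline and killing persists, radicals are probably not required. If it stays up, the test is inconclusive. Also compare killing and signal with and without oxygen, omitting the chelator. Until then, report that dipyridyl did not alter killing and that the contribution of radicals is unresolved.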